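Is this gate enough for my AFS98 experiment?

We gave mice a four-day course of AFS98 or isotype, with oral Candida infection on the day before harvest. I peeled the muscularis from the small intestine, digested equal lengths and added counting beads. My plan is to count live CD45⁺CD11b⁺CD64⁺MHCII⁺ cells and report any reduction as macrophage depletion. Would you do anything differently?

Best answer: Your plan is sound. What settles it is the tissue you collected.

The same schedule would need a different reading in the infected tongue. There, short CSF1R blockade mainly eliminates Langerin⁺ dendritic cells, while the Langerin⁻ CD11c⁺MHCII⁺ population, largely macrophages and monocyte-derived cells, stays about as numerous as in controls. Tongue Langerin⁺ cells also stain brightly for CD64, so a gate borrowed from the gut would put the wrong name on the missing cells.

You are working in intestinal muscularis, where macrophages depend strongly on CSF1R, decline within days of blockade and are routinely identified with CD64. Both your expectation and your marker were established in the tissue you are using.

For each mouse, multiply gated events by beads added, divide by beads acquired, and correct for the fraction of the digest you stained. Then calculate percent depletion as 100 × (1 − treated mean / isotype mean). Report a clear fall as macrophage loss. If the counts barely move, check the dose, the injections and the antibody as you normally would.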